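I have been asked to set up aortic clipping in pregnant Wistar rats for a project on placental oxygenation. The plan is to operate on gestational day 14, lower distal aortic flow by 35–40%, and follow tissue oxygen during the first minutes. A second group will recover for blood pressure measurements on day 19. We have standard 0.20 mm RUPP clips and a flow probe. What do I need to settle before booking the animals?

The gap comes first, because the whole project depends on the size of the initial restriction. Although RUPP is associated with a 35–40% reduction, a 0.23 mm silver clip takes away about 85% of downstream flow at placement. That is established in anesthetized day 14 Sprague-Dawley dams with the ovarian arteries also clipped. Mine are Wistars, so I cannot quote that figure as theirs, but I have no grounds to expect that a different strain with a tighter clip will escape it.

If I needed only uteroplacental restriction, I would leave the aorta open and put 0.10 mm clips on both uterine and both ovarian arteries. My brief specifies aortic flow, so I need to calibrate.

1. I will get clips of about 0.43 mm, plus some on either side. That size comes from practical experience and is only my opening guess.
2. In a few pilot dams under steady anesthesia, I will record downstream flow for ten minutes before clipping and five minutes afterward.
3. I will give shams the same dissection and put their clip on fat. Their flow should hold steady.
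4. I will calculate the percentage reduction as 100 × (1 − flow after ÷ flow before). Near 35–40%, I keep the clip. If the fall is larger I widen the gap, and if it is smaller I narrow it.
5. I will check day 19 blood pressure against shams, since a wider clip may not produce hypertension.

These traces will tell me how large the initial fall is, without telling me why. Flow may also partly recover over hours or days, so if we later want a specified reduction on day 19, I will choose the gap against shams on that day. For now, I am ordering the wider clips and booking the pilot first.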